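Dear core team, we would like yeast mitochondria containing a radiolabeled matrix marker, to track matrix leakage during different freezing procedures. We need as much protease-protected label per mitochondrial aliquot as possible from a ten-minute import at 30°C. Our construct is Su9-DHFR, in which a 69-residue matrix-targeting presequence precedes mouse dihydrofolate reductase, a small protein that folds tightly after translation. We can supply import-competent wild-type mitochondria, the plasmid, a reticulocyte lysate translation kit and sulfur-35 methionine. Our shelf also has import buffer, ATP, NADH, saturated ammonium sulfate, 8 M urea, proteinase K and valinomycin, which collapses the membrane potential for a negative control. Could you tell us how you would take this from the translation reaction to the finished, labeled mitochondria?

The main choice is whether to add the translation directly or first precipitate it with ammonium sulfate and unfold it in urea. Unfolding would pay if tightly folded DHFR limited import during the ten minutes available.

Spanning both mitochondrial membranes takes roughly 50 extended residues. A 69-residue presequence can therefore reach matrix Hsp70 while DHFR is still folded outside, allowing the motor to unfold it actively. A short presequence would have to wait for spontaneous unfolding, but Su9-DHFR is known to import within minutes from lysate. At 30°C, urea should offer little gain at the endpoint.

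Saturation also seems unlikely. Twenty microlitres of lysate containing a few nanomolar precursor supplies around 0.1 pmol, whereas 50 µg of mitochondria has import sites on the order of a picomole, each reusable. Label should thus rise with input. Precipitation could concentrate that input, but it also brings down bulk lysate protein, loses some precursor and requires about twentyfold dilution of the urea. The resulting 5% addition would need fourfold concentration, after losses, merely to match 20% untreated lysate. Direct addition is probably the better route, though that margin is an estimate.

Translate with sulfur-35 methionine for 60 to 90 minutes at 30°C, using the kit's transcription step as required, and spin out ribosomes and aggregates. Prewarm 50 µg of mitochondria per 100 µL final volume in potassium-containing import buffer with 2 mM ATP and 2 mM NADH. Add fresh lysate to about 20%, incubate for ten minutes and chill. Digest with 50 µg/mL proteinase K for 15 minutes on ice, then stop with 2 mM PMSF, which needs adding to the shelf. Pellet at 12,000 g, wash, and resuspend gently in isotonic buffer.

Folded DHFR can survive proteinase K outside mitochondria and could later mimic leakage. Carry a parallel sample with 1 µM valinomycin through the same wash, and confirm on a gel that the protected mature band is essentially absent from it. The washed mitochondria from the untreated lysate import can then go straight into the freezing comparison.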